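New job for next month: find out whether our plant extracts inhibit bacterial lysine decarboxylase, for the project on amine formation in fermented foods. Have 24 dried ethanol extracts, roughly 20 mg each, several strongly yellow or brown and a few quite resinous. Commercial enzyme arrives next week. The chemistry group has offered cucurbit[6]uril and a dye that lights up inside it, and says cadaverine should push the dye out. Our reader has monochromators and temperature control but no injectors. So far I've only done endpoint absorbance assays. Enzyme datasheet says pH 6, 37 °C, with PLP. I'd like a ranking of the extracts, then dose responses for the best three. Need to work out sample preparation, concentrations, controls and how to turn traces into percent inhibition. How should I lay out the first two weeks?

Spend week one on the reporter and extract interference, and week two on the enzyme and ranking.

1. On days 1 and 2, make 10 mg/mL ethanol stocks, sonicating the resinous ones. Dry aliquots, resuspend in buffer and spin, since ethanol can displace the dye. This ranks the buffer-soluble material. Avoid rescuing the resins with DMSO unless you have titrated it against your reporter, since it competes for cucurbit[6]uril and even 0.1% may cost much of the signal.

2. On day 3, try 1 µM dye and 1 to 5 µM host in 10 mM ammonium acetate, pH 6, with 20 µM PLP. Use black plates at 37 °C and calibrate with cadaverine in 0.2 mM lysine.

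3. On days 4 and 5, test extracts at 10, 30 and 100 µg/mL without enzyme, with and without cadaverine. Colour, plant amines and salts can all distort the response, so choose the highest common concentration that preserves most of it.

4. On days 6 and 7, find an enzyme dilution giving 15 linear minutes. Starting with lysine from a multichannel pipette is fast enough.

5. On days 8 to 10, screen twice in triplicate after 10 minutes of preincubation. Include uninhibited wells, enzyme-free blanks for each extract and aminooxyacetate as a positive control.

Subtract blank slopes and convert to rates using each extract's own cadaverine response. Percent inhibition is 100 × (1 − extract rate/control rate).

Follow with eight threefold dilutions of the best three. Retest with 0.01% Triton X-100 to flag aggregation, and use cadaverine HPLC to confirm hits and rescue unreadable extracts.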